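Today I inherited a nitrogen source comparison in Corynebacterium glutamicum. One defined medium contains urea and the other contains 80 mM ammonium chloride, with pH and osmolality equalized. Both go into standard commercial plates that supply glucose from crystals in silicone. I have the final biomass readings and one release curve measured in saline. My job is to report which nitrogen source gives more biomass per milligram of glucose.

Before dividing by a shared glucose figure, I have to ask whether both groups were fed equally. They probably were not. Urea leaves this plate's delivery alone, whereas ammonium cuts assayable glucose by about half, with little further change beyond 20 mM. Even perfectly matched saline would credit the ammonium wells with twice their measurable feed, halving their apparent yield.

I therefore need two cell-free calibrations, one in each complete medium, at culture temperature. I'll sample three separate wells per time point throughout the run and weigh to correct for evaporation. Each medium gets its own fit of mass = rate × time + initial burst, leaving out saturation, which starts near 13 mg with ammonium. After checking that the cultures left almost no glucose, I'll divide each biomass gain by its own feed.

The missing sugar may have reacted with ammonia in the silicone. Whether cells can use such products is unknown, so my yields will refer to assayable glucose. For a repeat, I could calibrate the high-release formulation, which is nearly indifferent to ammonium, pH and osmolality.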